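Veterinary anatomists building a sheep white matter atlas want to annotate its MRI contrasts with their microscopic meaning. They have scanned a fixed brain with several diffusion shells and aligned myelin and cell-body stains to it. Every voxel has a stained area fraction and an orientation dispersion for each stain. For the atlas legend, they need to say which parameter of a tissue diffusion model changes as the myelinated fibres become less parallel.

Rearranging fibre directions does not alter a shell's spherical mean, because averaging over all gradient directions removes orientation. It does alter the l=2 anisotropy. Exchanging intra-axonal for extra-axonal water lowers anisotropy too, while also lowering the mean somewhat. That modest difference carries most of the information separating the two.

Now write a signal summary in terms of centred dispersion d and myelin density m:

y = β₀ + β_d d + β_m m + noise.

Regressing on d alone gives the expected slope

β_d + β_m Cov(d, m)/Var(d).

For the spherical mean, pure dispersion makes β_d zero, whereas β_m is positive. Dispersed white matter tends to be less myelinated, making the covariance negative. The slope thus shows a falling mean alongside falling anisotropy, which is the signature of axons giving way to extra-axonal space. More voxels only make this wrong answer more confident.

Including m removes the second term. It follows that one should fit every shell's l=0 and l=2 invariants on all four centred stain metrics at once, taking the intercept as baseline. The change across the tissue is then Δy = β_d δ, where δ runs from the 0.1th to the 99.9th percentile of d. Bootstrapping voxels estimates its covariance C.

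A small parameter change a produces approximately a times the signal derivative. That derivative is uncertain, so draw about 20,000 parameter sets from suitable priors, perturb each parameter or opposing fraction pair, and learn its mean μ and covariance Σ given the baseline. Scaling by a and adding independent measurement error yields

Δy ~ N(aμ, a²Σ + C).

Integrate over a, allowing both signs, and normalise across candidates. Normalisation guarantees a winner, so confirm the fit by plotting and by chi-squared distance.

The argument assumes one change at a time and omits unstained structures. Its empirical support is slight, so inspect Cov(d, m) in the sheep and compare joint with separate fits.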